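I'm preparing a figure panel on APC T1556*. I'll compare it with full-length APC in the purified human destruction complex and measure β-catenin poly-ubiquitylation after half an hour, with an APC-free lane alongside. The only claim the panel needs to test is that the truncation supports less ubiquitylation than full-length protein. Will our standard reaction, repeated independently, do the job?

Yes, it will. The occasion for changing this assay comes when I need to distinguish some stimulation from none. With the kinases fully active, a partly functional truncation may show no clear advantage over the APC-free lane, and partial GSK3 inhibition is how I would pull those apart.

My claim is a deficit relative to full-length APC, though, and the ordinary reaction is suitable for showing that. An inhibitor titration would use protein to answer a question this panel doesn't ask.

I expect the drop to be small, so I'll match the two APC concentrations carefully, dispense from one master mix and load each pair on the same gel. For every lane I'll express poly-ubiquitylated β-catenin as a fraction of the total, then estimate the paired difference and its confidence interval across repeats. If T1556* is consistently lower, the legend will say that it supports less ubiquitylation than full-length APC. I'm going ahead with the standard reaction and uninhibited kinases.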